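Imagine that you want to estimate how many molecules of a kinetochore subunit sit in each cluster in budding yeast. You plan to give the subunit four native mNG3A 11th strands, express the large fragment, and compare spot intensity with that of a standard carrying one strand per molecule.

1. Can you divide the intensity by four?

Not without calibration. On H2B in HeLa, four native strands exceed one by only about a third, so measure both on your subunit against a shared reference fluorophore.

2. What might improve the gain in yeast?

Swap every Asp-Met-Met tail for one or two aspartates, with or without tyrosine 12, and compare these arrays with the native one.

3. Which tag should you use?

Keep native repeats if they more than double the signal. Otherwise take the brightest nonaggregating improvement, and divide by its measured gain.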